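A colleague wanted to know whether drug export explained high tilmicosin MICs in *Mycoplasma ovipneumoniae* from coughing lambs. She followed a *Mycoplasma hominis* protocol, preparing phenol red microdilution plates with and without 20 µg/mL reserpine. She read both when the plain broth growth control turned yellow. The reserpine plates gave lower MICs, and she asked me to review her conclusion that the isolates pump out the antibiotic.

These readings arise from acid made by growing cells, so anything that slows growth can lower the apparent MIC. Her borrowed dose itself inhibits the related *M. hyopneumoniae*. There, on limited evidence, 5 µg/mL spares growth yet can cut some macrolide MICs several hundredfold. Her species needs its own check. She should grow isolates without antibiotic at 0, 5, 10 and 20 µg/mL in matched solvent, choose the highest dose causing no color delay, and go lower if necessary. After confirming with colony counts, she should repeat the MICs at that dose.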